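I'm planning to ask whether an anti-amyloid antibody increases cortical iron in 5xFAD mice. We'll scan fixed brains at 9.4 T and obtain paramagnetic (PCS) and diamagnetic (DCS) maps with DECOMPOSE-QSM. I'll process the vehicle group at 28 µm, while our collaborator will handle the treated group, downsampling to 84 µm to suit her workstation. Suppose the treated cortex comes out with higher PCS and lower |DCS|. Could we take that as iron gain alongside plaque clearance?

You could get that pattern from an antibody that does nothing. In fixed amyloid-model mouse cortex at 9.4 T, tripling the voxel width by downsampling and rerunning DECOMPOSE-QSM raises regional mean PCS and lowers |DCS|. The diamagnetic fraction, |DCS|/(|DCS| + PCS), falls too, so using a ratio won't rescue the comparison.

You might expect coarse voxels to weaken both components, as they tend to weaken net susceptibility, which would make a PCS increase look especially convincing. That expectation fails here. Larger voxels may dilute small diamagnetic plaques and undersample their fields, or the processing may respond to voxel size, lower noise or ringing.

The essential change is to compare the groups at one voxel size through one pipeline. Here is how to do that and measure the shift along the way:

1. Save the complex data for every echo, and agree with your collaborator on the downsampling method, software and settings.
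2. Crop the vehicle k-space to the central half and the central third along each axis, holding the field of view fixed. This gives 56 and 84 µm versions.
3. Rerun phase unwrapping, background removal, inversion and decomposition at each size. Don't just average your finished maps, as that skips these stages.
4. Compare mean PCS and |DCS| across sizes in identical cortical regions, excluding prominent vessels and artifacts. Rising PCS with falling |DCS| gives the shift relative to 28 µm. Stable values mean it matters little over this range.
5. If it appears, repeat in plaque-free cortex. A much smaller shift there points to plaques, while a similar one points to processing or other tissue structure.
6. Compare treated and vehicle brains with both at 84 µm, or both at 28 µm if you can process her data yourself.

Plan on plaque and iron stains as well, since matching leaves any bias tied to plaque size or load, and PCS is not specific to iron. Judge the antibody only on the matched, reprocessed comparison.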